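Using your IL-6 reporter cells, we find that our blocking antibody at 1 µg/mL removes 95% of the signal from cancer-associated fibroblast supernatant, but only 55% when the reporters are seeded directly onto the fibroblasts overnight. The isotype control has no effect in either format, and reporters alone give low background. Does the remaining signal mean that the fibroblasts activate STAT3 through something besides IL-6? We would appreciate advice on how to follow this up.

Not necessarily. The likeliest explanation is incomplete IL-6 neutralization, because the fibroblasts keep secreting it right beside the reporters, and co-culture can increase their output. A saturated reporter can also hide substantial neutralization. Your supernatant result suggests that other stable, soluble activators contribute little, although a contact-dependent or induced signal remains possible.

We suggest titrating the antibody at 1, 3, 10 and 30 µg/mL, with matched isotype controls. Wash the fibroblasts and add it an hour before the reporters. On the same plate, include a fourfold lower fibroblast density, an IL-6 standard curve to check saturation, and reporters pretreated with 10 to 20 µg/mL tocilizumab to block human IL-6R, both alone and with your antibody. If inhibition approaches 95%, IL-6 explains the signal, and you can simply use more antibody or fewer fibroblasts. Include fibroblasts without reporters to check their contribution to the readout.

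If a plateau survives combined blockade, try a gp130-blocking antibody. Further inhibition would point toward LIF, IL-11 or oncostatin M, depending on the receptors present, and you can then neutralize these individually.

To test for a contact requirement, compare direct co-culture with a transwell and with medium from the co-culture itself, all under full IL-6 blockade. Transferable activity indicates a soluble factor, while activity confined to direct co-culture suggests contact or very short-range signaling.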